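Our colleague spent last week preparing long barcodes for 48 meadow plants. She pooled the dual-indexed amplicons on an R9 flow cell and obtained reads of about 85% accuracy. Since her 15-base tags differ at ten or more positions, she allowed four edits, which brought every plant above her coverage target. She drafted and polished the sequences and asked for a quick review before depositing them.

Review: Hold the submission, because some of that coverage may belong to other plants. Badly read tags can match the wrong index despite wide spacing, and the mixture can leave percent-level errors after polishing, where a few tenths of a percent or less is achievable.

Reassign with two edits on both tags. Use three only for plants with fewer than 30 filtered reads, and resequence those still short, aiming for 100 or more. The harm varies by specimen and is not widely characterised, so check several rebuilt sequences against independent references.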